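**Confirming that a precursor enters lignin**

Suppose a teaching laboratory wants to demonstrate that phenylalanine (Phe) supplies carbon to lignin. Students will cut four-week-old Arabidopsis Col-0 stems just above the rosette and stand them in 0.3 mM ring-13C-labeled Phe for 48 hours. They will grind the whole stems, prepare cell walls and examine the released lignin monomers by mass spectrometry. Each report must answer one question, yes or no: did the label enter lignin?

Whole stems are suitable for this exercise.

The choice of tissue matters when the aim is to quantify free labeled pools or flux in a short feed. After six hours at 0.3 mM, stems of this kind have roughly twenty to thirty times higher concentrations of free labeled Phe and p-coumarate in the bottom 2 cm than farther up. Grinding the entire stem then weakens the signal and blends very different labeling states, so the base is harvested alone.

These students need only establish that label is present in the polymer. A labeled lignin monomer answers that question wherever along the stem it was deposited, and 48 hours at 0.3 mM is enough to show incorporation in whole stems. Dividing the stems would add samples without changing the answer.

The procedure is as follows:

1. Stand each freshly cut stem in a 1.5 mL tube holding 0.5 mL of medium with 0.3 mM labeled Phe. Set up companion stems with unlabeled Phe.
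2. Feed for 48 hours, refilling so that the cut ends stay submerged, including overnight.
3. Rinse the stems three times, freeze them and grind them whole.
4. Wash the powder thoroughly with solvent to remove free Phe and other soluble compounds, and dry the cell wall residue.
5. Release lignin monomers by the laboratory's usual method, such as thioacidolysis.
6. Examine each monomer at its ordinary mass and at the mass expected with the labeled ring. Compare the heavier signal with that of the companion stems, which supplies the background.

A heavier signal at the monomer's retention time, clearly above background, confirms that label entered lignin. The report makes no claim about the rate or location of deposition and needs no measurement of either. The class should grind whole stems as planned.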